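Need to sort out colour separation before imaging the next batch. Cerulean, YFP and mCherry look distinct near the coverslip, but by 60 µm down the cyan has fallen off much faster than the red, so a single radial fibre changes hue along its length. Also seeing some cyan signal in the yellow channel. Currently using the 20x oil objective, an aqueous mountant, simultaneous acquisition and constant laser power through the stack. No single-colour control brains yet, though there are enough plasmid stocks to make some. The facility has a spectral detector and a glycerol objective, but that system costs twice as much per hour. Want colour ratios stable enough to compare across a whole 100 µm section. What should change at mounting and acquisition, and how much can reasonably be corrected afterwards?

Fix the refractive index mismatch first, since oil into aqueous mountant causes aberration that worsens with depth. Keep the oil objective and use a mountant near 1.52, such as SlowFade Glass, with #1.5 coverslips and a 120 µm spacer. Equilibrate overnight, and test fluorescence on a spare section. Cyan also scatters more, so some falloff will remain.

Cerulean's emission tail explains the yellow signal. Acquire sequentially by line, exciting at 440 or 458, 514 and 561 nm and collecting roughly 465 to 500, 525 to 555 and 580 to 650 nm. Match optical section thickness across channels, avoid saturation, and use a saved power ramp for each laser if needed.

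Make the single-colour brains now, as they provide both bleed-through coefficients and attenuation curves. Meanwhile, image one stack in both directions to check for bleaching.

Afterwards, subtract background, unmix, then correct each channel for depth, checking that hue stays constant along individual fibres. As a rough guide, twofold losses are correctable, but cyan near background is unrecoverable, including in existing stacks.

If ratios still drift, try an hour on the glycerol system with sections in about 80% buffered glycerol. You probably won't need spectral detection for these three proteins.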